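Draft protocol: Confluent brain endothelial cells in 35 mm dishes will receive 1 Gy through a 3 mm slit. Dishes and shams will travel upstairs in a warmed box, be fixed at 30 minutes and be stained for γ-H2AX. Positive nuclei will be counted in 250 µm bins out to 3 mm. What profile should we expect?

Comments: The trip upstairs mixes the medium while a signal is spreading. Mixing helps a substance that merely diffuses, but a signal renewed by each receiving cell probably needs to build up locally, and would fade if swept into the bulk liquid.

Here the unirradiated cells appear to renew it by releasing ATP. Expect less distant damage than undisturbed cultures would show, even 1.5–3 mm out, so that the response may look misleadingly short-ranged. The evidence is limited and gives no correction factor, and travelling shams have no such signal to lose. Please revise as follows.

1. Keep dishes warm and motionless from exposure through fixation, with no medium change.
2. If the trip is essential, compare moved and stationary dishes at 30 minutes, subtracting matched shams from each.
3. Without that comparison, report the profile as a probable underestimate.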